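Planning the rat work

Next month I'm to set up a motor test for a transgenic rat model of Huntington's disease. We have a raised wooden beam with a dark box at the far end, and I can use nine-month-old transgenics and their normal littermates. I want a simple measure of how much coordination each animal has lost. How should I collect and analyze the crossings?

Ordinarily I'd time each crossing and treat extra seconds as lost coordination, but that assumes that impairment always slows an animal down. BACHD mice and young N171-82Q mice can finish ahead of controls despite rotarod deficits. That is known in mice, and results differ between labs, so for our rats it's a risk to check at this age on this beam.

I'll film both genotypes and get a colleague to code the files. Then I'll score crossing time, pauses, slips, slides and falls, and compare groups with two-sided tests. I also need to borrow a rat rotarod for the same animals, as slips alone might miss something.

If the transgenics are quicker but make more errors or drop off the rod earlier, time alone is misleading here. If times match but errors rise, time is missing the deficit. If they're slower even after I subtract pauses, I can reasonably read time as usual.

I'll choose the endpoint after that comparison, and give credit for speed only where footing and rotarod performance back it up.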